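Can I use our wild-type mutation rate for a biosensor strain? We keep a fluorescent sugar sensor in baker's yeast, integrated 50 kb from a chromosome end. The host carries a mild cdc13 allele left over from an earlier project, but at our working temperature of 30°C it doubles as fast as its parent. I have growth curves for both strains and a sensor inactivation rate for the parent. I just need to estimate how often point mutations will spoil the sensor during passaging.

Best answer: Budget for roughly four times the parental point mutation rate. A capping mutant can grow normally while a minority of cells resect over 70 kb inward, leaving highly mutable single-stranded DNA. Those cells can supply most mutations without shifting your growth curve. Expect about a twofold increase near 70 kb and none by about 90 kb, so consider moving the sensor well beyond that. These sizes rest on one allele and one arm. To check yours, delete native CAN1, insert it at the sensor site and beyond 90 kb, and compare mutation rates in both hosts grown at 30°C.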